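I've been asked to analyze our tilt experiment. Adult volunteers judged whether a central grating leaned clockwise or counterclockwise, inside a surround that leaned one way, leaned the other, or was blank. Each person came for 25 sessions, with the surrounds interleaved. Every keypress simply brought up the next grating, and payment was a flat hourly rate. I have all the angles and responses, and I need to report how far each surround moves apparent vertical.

Could so much practice have taught them to answer against the illusion? That happens when rewards favor compensation, even if ambiguous trials pay randomly. The reward boundary then has to follow a running estimate of each context's perceptual bias, separated from decision bias.

But these people got no feedback, and their pay never depended on their answers. Nothing made a compensating criterion profitable. I'll fit the usual cumulative Gaussians with lapses for each person, subtract the blank-surround midpoint from each tilted-surround midpoint, and report those differences with confidence intervals.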